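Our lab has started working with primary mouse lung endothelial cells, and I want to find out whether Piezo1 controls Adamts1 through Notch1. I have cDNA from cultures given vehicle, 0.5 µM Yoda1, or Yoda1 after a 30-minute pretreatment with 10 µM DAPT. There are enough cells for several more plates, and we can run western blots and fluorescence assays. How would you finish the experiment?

Your priority is to learn whether the DAPT-treated cells received the same stimulus. In human endothelial cells, 10 µM DAPT can lower Yoda1-evoked calcium entry by around 30%. Adamts1 could therefore lose a quarter or a third of its induction with no contribution from Notch or γ-secretase. The evidence is narrow and may not carry over to mouse cells or pretreatment, so you need your own measurement.

1. Set up vehicle, DAPT and 5 µM GI254023X, each with and without Yoda1. GI254023X inhibits ADAM10 and can stop Notch1 cleavage with no detectable change in calcium entry.

2. In sister wells, load 2 µM fura-2-AM for an hour and wash for 30 minutes, keeping your inhibitor pretreatment the same. Record 60 seconds of baseline, then add Yoda1.

3. Integrate the baseline-subtracted 340/380 ratio over one fixed window that covers the sustained phase. Subtract the corresponding area without Yoda1. For each drug, fractional calcium loss is 1 − (inhibitor area / vehicle area).

4. Blot for cleaved Notch1 at 30 minutes. At two hours, measure Adamts1 with Hes1, Hey1 and Dll4 as positive controls. Normalise everything to the shared vehicle group, since the inhibitors can leave basal cleavage too faint to divide by.

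5. Knock down Notch1 and repeat the transcript and calcium measurements. Both proteases cut other proteins, so drugs alone cannot identify the receptor.

6. If DAPT lowers calcium, consider reducing Yoda1 alone to match that signal and comparing induction. This control is sensible but unvalidated. Do not subtract percentages, because transcription may respond nonlinearly.

Conclude that Adamts1 depends on the pathway if GI254023X and knockdown reduce induction while sparing calcium. If they block cleavage but only DAPT reduces induction, suspect the weaker calcium signal. Should your existing cDNA show a modest DAPT effect, report it with that alternative stated.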